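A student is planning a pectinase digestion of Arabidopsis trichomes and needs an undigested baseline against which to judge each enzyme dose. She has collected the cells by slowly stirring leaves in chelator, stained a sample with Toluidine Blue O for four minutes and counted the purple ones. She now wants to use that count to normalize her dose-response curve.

A cell scores positive only if it contains acidic polysaccharides and dye has reached them. Thus, observed fraction = P × A(t), where P is the stainable fraction and A(t) is the share of those cells colored by time t.

Vortexed trichomes reach high A within five minutes, probably through wall damage. Stirred ones do not, so her baseline underestimates P.

She should restain for about an hour in darkness, check at 120 minutes that counts have leveled off in every group, and use one plateau time for the baseline and all doses.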